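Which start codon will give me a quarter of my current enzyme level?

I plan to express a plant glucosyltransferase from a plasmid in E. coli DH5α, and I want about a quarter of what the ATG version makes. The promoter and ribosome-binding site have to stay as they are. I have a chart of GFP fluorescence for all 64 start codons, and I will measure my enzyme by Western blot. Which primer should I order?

Most people would order whichever codon sits nearest 25% on the chart. But that percentage belongs to GFP. Among plasmid reporters in DH5α, the relative strengths of the canonical starts can move about twofold with the same upstream sequence, and roughly tenfold with a different one. Unusual starts even change rank: CAA gives no detectable GFP, yet beats GTG in lacZ behind identical parts.

Look through about ten codons on either side of your start for an in-frame ATG, GTG or TTG. Then order primers for five versions, beginning with ATG, TTG, GTG, CAA and the stop codon TAA. Blot three sequence-verified clones of each, harvested at one growth phase, and divide each mean by the ATG mean. A substantial band from CAA or TAA should make you suspect a second start.

If your ratios are close enough to the chart, shortlist from it and confirm your pick on the glucosyltransferase. If they disagree, or you can't get near a quarter, order a primer with NNN at the start and screen clones for that level.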